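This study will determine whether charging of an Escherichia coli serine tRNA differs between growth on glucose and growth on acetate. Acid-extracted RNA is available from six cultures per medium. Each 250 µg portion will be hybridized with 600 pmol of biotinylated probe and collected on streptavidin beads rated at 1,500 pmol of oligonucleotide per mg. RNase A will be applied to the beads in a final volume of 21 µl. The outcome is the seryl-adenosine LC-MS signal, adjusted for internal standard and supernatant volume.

The usual practice is to add excess beads to guarantee capture, but in a digest this small, a twofold excess can remove over half the signal. We will therefore start at 1.25 × probe ÷ capacity, or 0.5 mg. Because support for that margin is slight, we will first assay pooled RNA in triplicate at half, once and twice this mass, selecting the lowest with near-maximal signal. Weak peaks will be addressed by increasing RNA. Both quantities will then remain constant, so recovery differences are not read as effects of medium.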